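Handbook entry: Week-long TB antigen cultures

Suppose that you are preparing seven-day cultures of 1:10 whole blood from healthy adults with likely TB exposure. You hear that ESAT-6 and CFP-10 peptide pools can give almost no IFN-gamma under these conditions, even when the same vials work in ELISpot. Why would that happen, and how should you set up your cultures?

In this culture, 15-mer pools at 3 µg/mL per peptide produce little or no IFN-gamma in most such donors, while the recombinant proteins produce far more. On PBMC overnight, the two perform similarly.

The cause is not settled. By day 7, mass spectrometry no longer detects the peptides in the supernatant, whereas the proteins, though much depleted, still show on a Western blot. Proteases in blood may remove the peptides before they can sustain a response. Alternatively, endotoxin in the proteins may exaggerate their effect. The procedure below allows for either explanation.

1. Check the effect here first, because laboratories disagree in their results. Culture blood from a few known responders and unexposed donors for seven days with a known antigen in both formats and with the control protein in step 3. Test the pool overnight too, so that a bad batch cannot mislead you.
2. Stimulate with recombinant protein at 5 µg/mL in 1 mL of diluted blood. This typically gives hundreds or thousands of pg/mL and reveals two to three times as many responders.
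3. Include an irrelevant protein made by the same process, with similar endotoxin. It shows how much IFN-gamma the preparation can provoke without the TB antigen.
4. Set positivity thresholds from unexposed donors. Resolve any response in them, or to the irrelevant protein, before accepting protein results, because it suggests contamination or cross-reactivity.
5. If only peptides are available, isolate PBMC and run overnight ELISpot at 3 µg/mL each, where they work as well as protein.
6. Never rank a pool against a protein, or reject an antigen solely because its pool is negative at day 7. The difference may reflect format alone.

You do not need to establish the mechanism before starting. Use protein for these cultures unless your pool succeeds in step 1.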